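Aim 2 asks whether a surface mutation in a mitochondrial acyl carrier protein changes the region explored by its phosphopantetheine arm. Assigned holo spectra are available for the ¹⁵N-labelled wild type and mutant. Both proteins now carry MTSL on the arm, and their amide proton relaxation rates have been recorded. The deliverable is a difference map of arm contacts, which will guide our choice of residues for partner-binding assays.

Each MTSL sample will supply its own baseline through reduction with fivefold excess ascorbic acid for two hours at 25 °C. After confirming pH and full peak recovery, we will remeasure and compare Γ₂ = R₂(paramagnetic) − R₂(reduced) between variants. We will avoid the analogue ATSL because it can trap the arm in two long-lived states, indistinguishable by mass, splitting contact-site peaks and potentially mimicking a mutational effect. Since the generality of this behaviour is uncertain, every reference will be overlaid on holo and rejected if peaks double.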